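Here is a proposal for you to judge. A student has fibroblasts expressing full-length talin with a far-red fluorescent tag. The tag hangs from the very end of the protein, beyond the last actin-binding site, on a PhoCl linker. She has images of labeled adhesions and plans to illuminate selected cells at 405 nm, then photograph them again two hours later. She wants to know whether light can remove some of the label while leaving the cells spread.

A snap judgment would reject this experiment just because it puts PhoCl and talin together. Recall when that combination causes trouble. You place the insert between head and rod, where it carries force, and assume that tension will part it in seconds. You cannot count on that, even with very bright light. For that purpose you would choose AsLOV2-Zdk2, preferably V416L, and open it with weak 458 nm pulses.

Now trace the force through her construct. It runs from integrin, through talin, into actin, and never passes through the linker. She is breaking no mechanical connection, and her tag has two hours to drift away. She also wants it to stay off, which a pair that rebinds would not achieve.

So she should go ahead with PhoCl. Have her measure far-red intensity at adhesions, subtract the nearby cytoplasmic signal, and divide by the starting value. She should record cell area too. Unlit cells show ordinary drift, and an equally illuminated noncleavable fusion accounts for bleaching and light damage.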